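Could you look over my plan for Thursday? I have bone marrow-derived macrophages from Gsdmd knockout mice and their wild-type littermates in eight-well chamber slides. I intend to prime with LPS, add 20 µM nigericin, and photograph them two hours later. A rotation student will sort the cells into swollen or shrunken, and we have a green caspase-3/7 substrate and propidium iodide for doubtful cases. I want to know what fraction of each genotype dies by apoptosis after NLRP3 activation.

The change that matters most is to use 5 mM ATP. Nigericin can leave knockout macrophages swollen while their apoptotic caspases are active, probably through its own osmotic effects. Your student could undercount apoptosis enough to reverse your conclusion.

Prime with 100 ng/mL LPS for three hours. Add the caspase substrate and 0.1 µg/mL propidium iodide (PI) two hours before ATP. Take a baseline, then image immediately after stimulation and every few minutes, following some chambers beyond two hours.

Green fluorescence cannot settle doubtful cases, because pyroptotic cells turn green too. For each cell, calculate lag = PI onset time − caspase signal onset time, and let the spread of wild-type lags define simultaneous. Shrinkage and fragmentation with a clearly positive lag mean apoptosis, even if lysis follows. Swelling with simultaneous signals means primary lysis. Report conflicts as ambiguous.

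ATP itself causes blebbing, so include an ATP chamber with NLRP3 inhibited and disregard transient blebs. Results differ between labs, so check both triggers side by side in your cells first.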